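Two rounds of strand pairing lie behind one method for finding sequences that are more abundant in one sample than another. Lengthen the first round and enrichment improves. But you also use up the single strands needed for the second, and unless you compensate, you may get no library at all.

Now take miniature lung tissues grown from adult cells. Withdrawing growth signals while adding a differentiation drug gives strong markers of gas-exchanging cells. It can also give unhealthy clumps that resist separation into living cells, and nobody knows why. The mechanisms needn't be related, but in both cases the most forceful treatment sacrifices usable product.

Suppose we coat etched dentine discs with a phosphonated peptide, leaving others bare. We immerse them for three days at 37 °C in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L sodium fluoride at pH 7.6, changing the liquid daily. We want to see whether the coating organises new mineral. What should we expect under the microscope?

Notice that we have picked one forceful condition, with nothing milder beside it. Such a choice can land beyond the point where useful output peaks. Our strongly supersaturated bath is the long pairing round, or the harsh culture recipe, and organised mineral is our library, or our living cells.

On enamel, such a bath can leave disordered deposits with or without a capable coating, probably because spontaneous precipitation swamps growth directed by the surface. Dentine contains much collagen, so here it is only a suspicion that both groups will look alike and we will wrongly blame the peptide.

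To find out, run coated, bare and unmodified-peptide discs in artificial saliva too. Renew it daily and section at three and six days, treating these enamel timings as starting points. If the bath was hiding a real effect, the coated discs should now pull ahead in order and hardness. Make that comparison before you reject the coating.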